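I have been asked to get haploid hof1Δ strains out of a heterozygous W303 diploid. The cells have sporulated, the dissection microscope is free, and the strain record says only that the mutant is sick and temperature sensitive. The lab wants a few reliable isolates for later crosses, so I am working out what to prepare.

My first decision is the medium, because rich plates are not always the kindest. These spores die on YPD at 25°C, whereas most grow on synthetic glucose medium at that same temperature. I will therefore dissect directly onto fully supplemented, nonselective synthetic plates and leave them at 25°C for about four to seven days. I expect small mutant colonies, nearly as numerous as their wild-type sisters. Since YPD also harms the mutants later, I will keep them on synthetic medium at 25°C for scoring, patching, crossing and growing freezer stocks.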